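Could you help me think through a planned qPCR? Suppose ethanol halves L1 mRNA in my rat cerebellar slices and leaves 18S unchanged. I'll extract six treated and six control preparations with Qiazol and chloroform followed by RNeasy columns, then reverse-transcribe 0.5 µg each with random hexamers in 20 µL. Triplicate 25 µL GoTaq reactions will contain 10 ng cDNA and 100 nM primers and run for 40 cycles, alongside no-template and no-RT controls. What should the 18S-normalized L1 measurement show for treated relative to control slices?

Follow an L1 transcript out of your slice. Until lysis, it sits in a living cell that could begin recovering from ethanol, but undoing a twofold change would probably take hours, so a transfer lasting minutes should matter little. Qiazol then stops transcription and inactivates RNases, preserving the difference. Random hexamers copy both L1 and the non-polyadenylated 18S.

Could the resulting cDNA meet inhibitors in the PCR? Chloroform separation and column washes remove most lipid, phenol and guanidine. Your 10 ng input is just 0.4 µL of the reverse transcription, diluted about sixtyfold. To erase the effect, inhibition would have to shift L1 relative to 18S by a full cycle differently between groups. That is unlikely with identical processing, and the treatment ethanol is long gone.

The abundant 18S will amplify early, perhaps around cycle 10, so make sure the baseline window ends before its curve rises. That is a routine analysis setting.

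You should see normalized L1 at about 0.5 of control. With near-doubling efficiency, L1 will cross threshold about one cycle later in treated slices while 18S stays put, giving a ΔΔCt of about +1.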